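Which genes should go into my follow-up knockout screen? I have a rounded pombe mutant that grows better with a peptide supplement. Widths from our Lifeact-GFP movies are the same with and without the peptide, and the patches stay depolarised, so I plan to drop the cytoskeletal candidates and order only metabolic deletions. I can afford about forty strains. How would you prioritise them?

Keep the cytoskeletal candidates for now. Lifeact can partly correct shape, even with patches still dispersed, and so may hide your peptide's effect. That evidence comes from one mutant, so test yours. Measure calcofluor-stained wild type and mutant, with and without reporter and peptide. Per replicate, calculate untreated minus treated width, then subtract the tagged value from the untagged one and report a confidence interval. If tagging shifts baseline or response, choose genes using untagged results. Also include a peptide-degrading enzyme deletion, which could expose hidden rescue and help separate nutrition from intact-peptide action.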